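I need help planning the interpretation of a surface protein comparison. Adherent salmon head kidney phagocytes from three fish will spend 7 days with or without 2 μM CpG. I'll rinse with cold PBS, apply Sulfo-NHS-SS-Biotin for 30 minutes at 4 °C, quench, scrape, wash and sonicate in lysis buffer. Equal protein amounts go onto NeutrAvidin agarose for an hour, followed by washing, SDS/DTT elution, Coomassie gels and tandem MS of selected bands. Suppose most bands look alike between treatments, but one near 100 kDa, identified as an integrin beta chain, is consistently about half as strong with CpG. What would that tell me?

I first want to know whether this fraction really represents the surface. Dead cells can admit the reagent, and abundant cytosolic proteins can stick to agarose, so I'd expect some actin and similar background. But the sulfonated reagent is largely excluded by intact membranes, the cold suppresses endocytosis, and quenching comes before scraping. For contamination to explain this result, an internal integrin pool would have to supply much of the band. That seems unlikely for a protein normally abundant on phagocyte surfaces, and unequal leakiness should alter many bands. A viability stain and an unbiotinylated bead control would show how much background there is.

Next I ask whether the integrin accounts for the band's change. A slice near 100 kDa can hold several proteins, and identification alone doesn't say which one fell. Still, the size suits an integrin beta chain, and if its peptides dominate the slice, I'd accept the assignment. Comparing their intensities in matching slices from both treatments would confirm it.

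I also consider what seven days of CpG does to the culture. The cells may differentiate, change shape or detach selectively, and loading equal protein makes this a comparison per unit of cell protein. A general twofold change in surface area, labelling or recovery would shift the other bands too, so their similarity argues against that. A change in which cells remain adherent is more plausible, although it would be one route to a real difference in the population sampled.

I'd conclude that CpG-treated adherent phagocytes display roughly half as much accessible surface integrin beta chain, relative to total protein, with the fold change approximate from Coomassie. That fits altered adhesion or differentiation. It doesn't distinguish reduced synthesis from internalisation, shedding or a shift in cell types, so I'd next measure the same chain in the input lysate and record cell counts and morphology.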